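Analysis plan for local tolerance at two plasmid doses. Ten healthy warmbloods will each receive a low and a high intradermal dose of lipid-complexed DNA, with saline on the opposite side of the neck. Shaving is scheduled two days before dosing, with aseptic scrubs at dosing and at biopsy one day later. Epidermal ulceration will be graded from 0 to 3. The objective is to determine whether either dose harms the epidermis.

The obvious analysis would test each dose against saline and declare it safe if the grades were alike. We will not use that rule, because shaving with antiseptic scrubbing is itself sufficient to ulcerate equine epidermis microscopically. Saline sites are affected even when shaved days earlier, and this damage might obscure a dose effect.

A blinded pathologist will grade all sites, including an added patch that is prepared but not injected. Preparation and any lidocaine will be identical throughout. We will tabulate control grades first, then calculate treated minus saline grades within each horse, summarising the numbers of horses with higher, equal and lower grades at each dose.

Dermal calprotectin counts will be analysed separately and will not substitute for epidermal evidence.

Ulceration will be attributed to a dose only if it consistently exceeds the paired control. If treated and control epidermis are both intact, we will report that no injury was detected at 24 hours. If both are similarly ulcerated, we will report that the dose's epidermal safety could not be determined.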